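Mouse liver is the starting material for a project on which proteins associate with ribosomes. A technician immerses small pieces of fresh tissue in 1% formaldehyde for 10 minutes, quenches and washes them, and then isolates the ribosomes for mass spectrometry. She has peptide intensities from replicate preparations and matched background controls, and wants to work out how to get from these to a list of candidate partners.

Discarding these samples as overfixed would waste usable data. Formaldehyde at 1% can rapidly aggregate purified proteins in solution, but here it reacted within tissue and was removed before isolation, so the usual analysis applies. Fixation ties neighbors together, those neighbors accompany ribosomes through purification, and their peptides add signal above background. It follows that partners should be enriched over the controls. For each protein, subtract the mean log intensity in controls from that in ribosome preparations, test across replicates, and correct for multiple testing. She can leave the fixation as it is.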